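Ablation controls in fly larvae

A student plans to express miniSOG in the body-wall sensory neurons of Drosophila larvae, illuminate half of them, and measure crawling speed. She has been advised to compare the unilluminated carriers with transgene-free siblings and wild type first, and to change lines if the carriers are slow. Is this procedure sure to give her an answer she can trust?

The comparison will expose a slow control whatever the cause, provided the assay can detect slowing. Changing lines is worth trying, but is not a guaranteed cure.

The advice comes from C. elegans, where animals expressing miniSOG in touch neurons can crawl poorly in the dark. Illuminated and dark siblings could then match even though the neurons matter. Only one worm strain underlies this warning, and findings vary among laboratories. A fly line should be presumed neither healthy nor impaired.

The student should rear dark carriers, transgene-free siblings and wild type alike, and record them at the same age on the same surface. She needs both references, because a slow genetic background affects the siblings too. Conditions also matter: in worms, the slowness of touch mutants largely disappears off food. She should therefore include a known slow sensory mutant and adjust the assay until its defect shows.

If dark carriers match both references, she should ablate, illuminating noncarriers too as a control for light. If they lag, she should set that line aside and put another line, or an acute silencer, through the same comparison.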